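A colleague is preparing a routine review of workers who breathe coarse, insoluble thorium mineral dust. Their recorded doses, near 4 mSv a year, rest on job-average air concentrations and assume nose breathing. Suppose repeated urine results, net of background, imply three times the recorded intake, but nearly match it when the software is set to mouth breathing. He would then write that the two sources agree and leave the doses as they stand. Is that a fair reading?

The recorded doses still assume nose breathing, although the agreement appears only with mouth breathing. Changing that setting sends more dust to the deep lung. It lowers the intake needed to explain the urine, but raises the dose per becquerel, leaving the bioassay dose above the one on file. Assuming finer dust does the same.

A severalfold gap can occur with this dust, and finding a setting that removes it does not show how these people breathe. Either the sampling or the model could be at fault, and which intake is right is not established.

He should confirm that the job averages are arithmetic and arrange repeated personal sampling of the most exposed workers. For each combination of 5, 10 or 15 µm and nose or mouth breathing, he should divide net daily excretion by the ICRP prediction for 1 Bq/day over the exposure period, then apply the matching dose coefficient. He should vary dissolution too, since slower dissolution especially raises urine-based dose.

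His review should conclude that the records may understate dose, and call for tighter dust controls and investigation of samplers and particle size.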